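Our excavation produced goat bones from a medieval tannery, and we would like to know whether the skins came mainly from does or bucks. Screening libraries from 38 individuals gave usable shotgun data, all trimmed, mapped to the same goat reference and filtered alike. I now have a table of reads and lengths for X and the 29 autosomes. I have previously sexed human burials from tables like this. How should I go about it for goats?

Keep the arithmetic, but derive new decision limits from the goats. Relative X coverage can fall well below 1.0 and 0.5 on imperfect references. Even modern ewes on the sheep assembly Oar_v4.0 land near three quarters, missing the human 0.80 limit. If your does behave similarly, they will go unassigned and bucks will seem to dominate.

For each bone, divide length-normalised X reads by the equivalent for each autosome. Average the 29 ratios to get Rx, with an interval of ±1.96 × SD/√29, using the ratios' standard deviation. Plot Rx, confirm two modes, and locate them using k-means (k = 2). The upper cluster is female and should average roughly twice the lower.

Set two separated limits in the gap. Assign does when the entire interval clears the upper limit and bucks when it lies beneath the lower, leaving the rest open.

Don't import the sheep limits of 0.65 and 0.50, which are untested for ancient goats. Check with known-sex goat data, especially if only one mode appears, because k-means always returns two groups.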